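A plant biologist naturally assumes that a glowing root cell has switched on the reporter gene. But with the red protein mCherry, even when it is addressed to an internal compartment, some remains free and slips into neighbouring cells. The gene's territory looks wider than it is.

Immunologists meet something similar when they load cells into tiny open cups that capture secreted antibody. During loading, antibody drifts through the shared liquid and sticks to other cups, so idle cells look productive. In each case the signal is real, but finding it somewhere doesn't establish that its source is there.

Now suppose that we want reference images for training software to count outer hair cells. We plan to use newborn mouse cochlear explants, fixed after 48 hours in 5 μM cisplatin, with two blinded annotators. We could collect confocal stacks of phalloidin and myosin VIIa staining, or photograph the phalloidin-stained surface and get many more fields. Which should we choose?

Ask what the surface photograph contains. It shows hair bundles, from which we infer cells underneath. The bundle is our red glow or captured antibody, and the cell body is its source. If the bundle can outlast the body, both annotators will overcount, they will agree beautifully, and the software will learn their mistake. Nothing drifts in this case, so there is nothing to intercept. We have to look for the source.

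And cisplatin does behead hair cells. Under these conditions, expect something like 7% to be left as bundles with no body. With gentamicin it is nearer 2%, and surface pictures would be a fair approximation. So take the stacks, in which myosin VIIa reveals the bodies. Have your annotators step through individual planes, because flattening a stack can put an orphaned bundle over a neighbour. They should mark a cell as intact only when they can follow its bundle into its own body.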